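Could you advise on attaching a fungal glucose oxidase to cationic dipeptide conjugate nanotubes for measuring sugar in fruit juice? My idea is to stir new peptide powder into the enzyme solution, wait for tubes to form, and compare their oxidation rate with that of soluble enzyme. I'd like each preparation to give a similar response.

Pellet fully assembled, enzyme-free tubes and resuspend them in fresh buffer before adding your oxidase. With bacterial RubisCO, some such conjugates inhibit when fresh and unassembled, making activity low and erratic after co-assembly, while their isolated tubes appear largely harmless. It isn't established that this extends to glucose oxidase. You can check by holding replicates in newly made, unassembled peptide at working strength for the whole loading time, then assaying them unspun against buffer controls. Unless activity stays intact and co-assembly loads reproducibly, keep isolating the tubes first.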